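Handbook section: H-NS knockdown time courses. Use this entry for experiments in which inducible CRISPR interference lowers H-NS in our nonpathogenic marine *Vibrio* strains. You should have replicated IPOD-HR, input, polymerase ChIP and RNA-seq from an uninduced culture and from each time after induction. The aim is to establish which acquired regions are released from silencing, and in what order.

A quick list of shrinking peaks could miss the main targets. Silencer-bound DNA can be depleted from the interphase: in *V. cholerae*, AT-rich acquired DNA overlapping H-NS is often negative, whereas positive domains are GC-richer and skew metabolic.

1. Smooth uninduced z-scores at 256 and 512 bp to suppress noise. Seed where the latter's median over at least 1,024 bp exceeds the former's 90th percentile. Extend while above threshold, stopping at zero crossings.
2. Repeat separately with negated scores and new thresholds, because step 1 cannot detect troughs.
3. Confirm troughs in IPOD versus input before polymerase subtraction, which can itself create them.
4. Require low expression, replicate agreement and unique input coverage to exclude artifacts.
5. Test both classes for AT content and mobile elements by length-matched permutation, since the silencer's sign varies between organisms.
6. Follow each domain within fixed boundaries, because averages hide responders. Time its release by rising polymerase and RNA, expecting H-NS troughs to rise too. This also checks the H-NS assignment, which otherwise rests on limited cross-strain evidence.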